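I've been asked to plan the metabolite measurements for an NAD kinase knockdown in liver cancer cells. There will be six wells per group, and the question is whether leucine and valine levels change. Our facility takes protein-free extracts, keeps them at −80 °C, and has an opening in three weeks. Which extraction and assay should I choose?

That queue makes me pause, because samples can keep reacting in storage, and not necessarily equally in each group. With NADP+ and NADPH, decay and interconversion probably explain why untargeted profiling can turn a fall into a rise. But such drift needs a labile molecule or an enzyme to act on it. Although this knockdown concerns NADP, I'm measuring two chemically stable amino acids, frozen with the enzymes removed.

The ordinary method will do. I'll rinse off the medium, extract in cold 80% methanol, spin out the protein, and submit the supernatants for the standard panel. Then I'll normalise to protein and compare the groups as usual.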